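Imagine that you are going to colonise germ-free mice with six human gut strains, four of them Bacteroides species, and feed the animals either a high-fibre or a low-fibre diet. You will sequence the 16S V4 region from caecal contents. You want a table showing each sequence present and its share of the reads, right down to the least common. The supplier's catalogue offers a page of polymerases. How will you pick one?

Many of you will pick the one that copies most accurately. But those related templates can be spliced together during PCR, giving chimeras that add false rows to your table. An accurate enzyme can be bad at avoiding them. Take a simple mock community through 30 cycles of V4 amplification, and Q5 or Phusion can give you half the wrong bases that AccuPrime does, along with something like eight times the chimeras. We don't yet know why. And UCHIME won't rescue you, because as many as half can slip past it.

So you measure. Mix DNA from your six strains. Amplify it with the lab's usual enzyme, with AccuPrime and with KAPA HiFi, at your normal cycle number and at five fewer. Since you know every true sequence, mothur's seq.error can test each read against every possible splice. Write down the chimera rate, how many your filter missed, the yield and the denoised error rate.

Change enzymes for a clear drop in chimeras, provided yield is similar and errors are acceptable. Then stop cycling as soon as you have enough product, and treat both diet groups exactly alike.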